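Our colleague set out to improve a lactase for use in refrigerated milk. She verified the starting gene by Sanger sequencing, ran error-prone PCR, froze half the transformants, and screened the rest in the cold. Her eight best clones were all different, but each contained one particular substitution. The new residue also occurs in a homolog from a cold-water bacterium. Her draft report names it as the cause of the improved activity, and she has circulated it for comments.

The report is missing the substitution's frequency before the cold screen. Without that, its effect should be described as unknown, with library background suspected. A Sanger trace can conceal a variant making up a tenth of the template, and a bottleneck in library construction can turn that minority into the majority. The eight clones would still differ, because PCR keeps adding errors. The homolog does not resolve this, since related proteins differ at many neutral sites.

She should streak out the frozen half on plates that select only for the plasmid and sequence about four arbitrary colonies. If the substitution turns up there too, its recurrence is probably inherited, and she should examine the changes that vary among the eight, especially any that cluster. If it does not, she should sample further before writing that the screen enriched it.

The causal claim then requires single mutants, including this one, made in a purified, verified parent clone and assayed beside that parent in the cold, using fresh cultures.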